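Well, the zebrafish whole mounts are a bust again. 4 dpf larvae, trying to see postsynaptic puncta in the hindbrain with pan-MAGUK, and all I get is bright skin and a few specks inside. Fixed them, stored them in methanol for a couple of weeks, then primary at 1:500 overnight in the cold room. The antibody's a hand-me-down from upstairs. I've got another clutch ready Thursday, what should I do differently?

I'd drop the methanol and shorten the fix. Pan-MAGUK staining is sensitive to fixation, and bright skin over an empty brain also suggests poor penetration.

On Thursday, fix in 4% PFA for 1.5 to 2 hours at room temperature, wash and go straight into staining. Peel the skin off the hindbrain or dissect out the brain, which is the surest way to get antibody in. Block for two hours in PBS with 5% goat serum, 1% DMSO and 0.5 to 1% Triton. Give the primary three days at 4°C with rocking, comparing 1:100 with 1:500, then the secondary two days, washing for several hours after each.

If you have spare larvae, fix some in 2% trichloroacetic acid for three hours instead. It often helps with synaptic scaffolds, although it kills fluorescent proteins. For your stored larvae, try retrieval in 150 mM Tris, pH 9, at 70°C for 15 minutes.

Include a no-primary control and an antibody known to work, such as znp-1, in separate tubes. Bright skin without primary means secondary background or autofluorescence. If znp-1 stains deep tissue while MAGUK fails with both fixes, replace the hand-me-down. The usual clone, K28/86, is mouse IgG1, so check your secondary matches. If neither gets in, use cryosections.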